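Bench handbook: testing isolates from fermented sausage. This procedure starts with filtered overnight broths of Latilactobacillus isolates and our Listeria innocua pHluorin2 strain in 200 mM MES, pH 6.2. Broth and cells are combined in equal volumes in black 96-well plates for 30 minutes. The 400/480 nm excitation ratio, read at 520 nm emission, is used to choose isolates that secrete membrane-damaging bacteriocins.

1. Set each broth to pH 6.2 with NaOH before mixing. Acidic, lactate-rich samples can dim the reporter and abolish its two peaks despite the MES.
2. Take an additional reading at 440 nm excitation, because the ratio alone cannot reveal this loss.
3. Require F400 − 2 × F440 + F480 > 0 in every well. Without that trough, both positive and negative calls are unreliable, so check the pH and retest.
4. Scan cells with adjusted and unadjusted control broths when setting up, because the effect's prevalence is unknown.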